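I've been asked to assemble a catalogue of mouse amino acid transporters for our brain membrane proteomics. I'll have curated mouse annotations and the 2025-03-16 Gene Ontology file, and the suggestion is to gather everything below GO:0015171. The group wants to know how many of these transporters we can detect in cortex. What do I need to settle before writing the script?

A protein inherits every is_a ancestor of its annotated term, so my catalogue can only be as sound as those links. Evidence codes tell me nothing about them.

This release files glutamate-gated ion channels, GO:0004970, under amino acid transporters, although they conduct inorganic ions. That is known to mislabel AtGLR3.3 in Arabidopsis. The size of the effect in mouse isn't established, but cortex is rich in glutamate receptors, so I should look for it.

I'll build two lists from identical direct annotations, avoiding anything already propagated. One will use all descendants of GO:0015171, and the other will omit GO:0004970 and its whole subtree. Known carriers such as SLC1A2 must survive.

If channels vanish, the branch admitted them and stays out. If some persist, it still stays out, and I'll examine the links and annotations of whichever term admits them. If neither list has channels, this cut is unnecessary.

I'll also read the contributing definitions and scan a table of families and domains. Only the catalogue that passes will go to the proteomics group.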